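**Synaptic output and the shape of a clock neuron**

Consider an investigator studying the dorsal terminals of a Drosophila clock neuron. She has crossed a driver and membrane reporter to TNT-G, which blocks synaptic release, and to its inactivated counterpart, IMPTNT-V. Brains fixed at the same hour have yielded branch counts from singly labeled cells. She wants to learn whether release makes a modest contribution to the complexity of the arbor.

A modest contribution is what this design is most likely to miss. IMPTNT-V can itself change branching a little, possibly because inactivation is incomplete. Whatever change the two constructs share disappears when one is subtracted from the other.

The remedy is a third genotype, reared alongside them in a matched background, that expresses the reporter alone. Its mean count is R, while the inactivated and active lines give I and T. For each region, estimate three differences with confidence intervals.

| Difference | Meaning |
|---|---|
| T − R | This is the full change. |
| I − R | This is the control's effect. |
| T − I | This is the remainder added by active toxin. |

When I is intermediate, the last difference may understate the response. The control can be considered neutral only when the interval for I − R excludes meaningful shifts.

Because the control's effect is documented in only one cell type, it must be measured afresh in the clock neuron. Attributing any change to inactivity also requires an independent test with Kir2.1.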